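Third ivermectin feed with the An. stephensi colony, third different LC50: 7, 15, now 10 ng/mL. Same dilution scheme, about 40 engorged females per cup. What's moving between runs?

Quite possibly nothing. A twofold spread is ordinary for this assay, and your values sit around 10 ng/mL with no trend. With one cup of 40 per concentration, sampling error and cohort differences can cover that. Fit the runs together at the same endpoint day, allowing for control mortality and overdispersion, and test for a run effect.

If there is one, I'd suspect the mosquitoes first, since size and age affect meal volume and tolerance. Count larvae into trays, fix their ration, use females aged three to five days and standardise starvation. Keep the adult sugar diet constant too, since prolonged multivitamin feeding may raise the LC50 in some species. Wing lengths from 20 per cohort will reveal size differences.

Next is delivered dose, because ivermectin sticks to plastic in aqueous dilutions. Use single-use DMSO aliquots, dilute in plasma in glass vials, and finish in blood with equal solvent throughout. Then consider the blood and holding conditions, keeping donor, blood age and incubator temperature constant.

To separate these, feed one cohort two independently prepared series in the same blood. Disagreement points to preparation, while agreement points to cohort or blood. Freeze some of each meal so LC-MS can settle it if necessary.

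Otherwise, report the geometric mean with an interval reflecting all three runs. For better precision, add cohorts before enlarging cups.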